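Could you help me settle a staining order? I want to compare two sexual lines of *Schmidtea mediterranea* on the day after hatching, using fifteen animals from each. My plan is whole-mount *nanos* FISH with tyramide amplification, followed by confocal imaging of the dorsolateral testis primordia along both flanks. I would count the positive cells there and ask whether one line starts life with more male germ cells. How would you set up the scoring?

Your single probe will do the job. The place where *nanos* counts need extra care in day-old hatchlings is the anteroventral region, where the ovaries form. More than half of the labeled cells there show no *piwi-1*, which marks germ cells and neoblasts, and the odds are that they are not germline. For that region I would ask for both probes and separate tallies.

You are counting dorsolaterally, where the *nanos*-positive cells also express *piwi-1*. Adding it would give you the same number for more work.

Fix both lines at the same age and process them together with the same reagents. Define the dorsolateral boundaries before you look at the counts, and take stacks deep enough to include all of the testis primordia on each flank. Have someone code the files, then mark each positive cell once, using a nuclear counterstain to separate close neighbors. Add the two flanks to get one total per hatchling.

Go ahead with *nanos* alone, and compare those totals as your male germ cell counts.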